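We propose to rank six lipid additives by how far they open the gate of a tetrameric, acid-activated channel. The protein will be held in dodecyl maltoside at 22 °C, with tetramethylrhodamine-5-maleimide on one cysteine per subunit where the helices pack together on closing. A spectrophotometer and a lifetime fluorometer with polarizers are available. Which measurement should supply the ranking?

Review: Your probes have almost no tether, and their site changes in stiffness as well as width. Any signal requiring two molecules to lie face to face can be weak when they are clamped together and stronger when they have room to turn. This is probably why the rhodamine dimer band at 520 nm can grow as a gate of this kind opens, although the evidence covers only one site. Read as closeness, it could put your best opener last.

Since stacking reflects orientation as well as proximity, rank by anisotropy, which rises as separation reduces energy transfer between dyes. Test each lipid at 0.4–0.6 dye per subunit and at 0.05–0.1. The sparse sample should stay nearly constant, showing that the lipid isn't acting on the dye itself. Confirm that mean lifetimes match throughout, because quenching also raises anisotropy. Keep A520/A554 only as a state marker, calibrated on known open and closed samples.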